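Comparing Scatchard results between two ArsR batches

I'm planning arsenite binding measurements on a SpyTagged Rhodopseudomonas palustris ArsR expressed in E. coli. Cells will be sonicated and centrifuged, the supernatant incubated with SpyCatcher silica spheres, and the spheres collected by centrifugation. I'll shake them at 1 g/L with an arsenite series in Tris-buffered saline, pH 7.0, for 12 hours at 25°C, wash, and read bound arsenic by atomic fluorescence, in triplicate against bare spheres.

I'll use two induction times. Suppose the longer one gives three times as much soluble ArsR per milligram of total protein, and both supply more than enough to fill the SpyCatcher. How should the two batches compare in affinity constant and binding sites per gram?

Let's separate what the slope and the intercept measure. Scatchard analysis was built for a defined population of similar, independent sites at equilibrium. The slope reflects the chemistry of each site, and the intercept counts how many there are. Our spheres should fit that picture reasonably well, because SpyCatcher selects the tagged protein and holds it covalently. Once every catcher is occupied, extra ArsR leaves with the supernatant.

We are loading from crude lysate, though, so could something else come along and bind arsenite? Host proteins can adsorb to silica, and bare spheres that never saw lysate won't correct for them. To separate the batches, those contaminants would have to supply a sizeable share of the arsenite sites and differ between inductions. Most host proteins lack ArsR's tight cysteine site, and soluble thiols such as glutathione largely leave when we collect and rinse the spheres. We would expect a small, weak background that is similar in both. SpyCatcher spheres exposed to lysate without tagged ArsR would measure it.

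We also rely on the captured protein being equally functional. The tag can couple even if ArsR is oxidized or misfolded, so a longer induction could lower the active fraction. But both batches come from the soluble fraction of a reducing cytoplasm and get the same handling, and nothing here suggests a large difference. Inactive protein would mainly reduce the site count without moving the slope.

So we expect essentially the same affinity constant and the same binding sites per gram, within experimental scatter. The affinity belongs to the same ArsR in the same buffer, and the capacity is set by the SpyCatcher on the spheres. Using one sphere lot, coupling to completion and rinsing both alike, the longer induction simply lets us load roughly three times as many spheres per milligram of lysate protein.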